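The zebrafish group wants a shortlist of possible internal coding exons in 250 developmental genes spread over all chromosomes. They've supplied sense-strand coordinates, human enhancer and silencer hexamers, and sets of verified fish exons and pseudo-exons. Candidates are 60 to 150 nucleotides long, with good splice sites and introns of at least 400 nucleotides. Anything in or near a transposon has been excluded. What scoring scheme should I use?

Transposons mimicking exons would be most people's first fear, but those candidates are already gone.

I'm more concerned that the candidates are embedded in 250 different contexts. A signal means little until I know the level around it, since a broad plateau and a local peak can be equally high. Exonic density alone would give an inert stretch on an enhancer-rich plateau the same credit as a real exon rising above its introns. False candidates would probably crowd out some true ones.

The human evidence favors scoring the rise or dip itself: real exons show one, most pseudo-exons don't, and silencer scoring benefits most. Fish are a long way from that evidence, and the motifs may not transfer either.

I'll therefore test (De − Di) / max(De, Di) for each list, where De and Di are the fractions of positions under a motif in exon and flanks. The exon loses its first and last 3 nucleotides. The flanks are 100 nucleotides each, starting beyond the 20 upstream and 6 downstream of it. Verified exons should score positive for enhancers and negative for silencers, and pseudo-exons around zero. If held-out fish examples separate better this way than by density, I'll shortlist with cutoffs fitted to fish.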